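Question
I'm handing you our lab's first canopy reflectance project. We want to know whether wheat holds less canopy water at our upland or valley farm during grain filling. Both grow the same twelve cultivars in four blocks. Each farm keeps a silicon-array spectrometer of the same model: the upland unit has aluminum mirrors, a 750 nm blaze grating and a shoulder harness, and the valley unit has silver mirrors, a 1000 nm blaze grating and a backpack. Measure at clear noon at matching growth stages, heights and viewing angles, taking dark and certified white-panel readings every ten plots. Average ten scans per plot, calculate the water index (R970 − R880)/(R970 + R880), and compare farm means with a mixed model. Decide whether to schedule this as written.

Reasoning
A less negative index at one farm would be read as less canopy water. Could I get that difference from identical canopies? Cultivar, growth stage, sun and viewing geometry are matched, so those are weak candidates. But each farm has its own spectrometer, and any instrument bias would enter the model as a farm effect.

At first the white panel seems to settle this. Mirrors and gratings change throughput at each wavelength, and a multiplicative factor cancels when I divide canopy by panel. Dark readings remove the electronic offset, and frequent references limit drift.

What survives both corrections? Stray light does, because it adds signal only when light enters, and its amount depends on the whole spectrum of the target. I know silicon is losing sensitivity steeply by 970 nm, so a little scattered visible light can be an appreciable share of the counts there. Aluminum reflects less than silver in this region, and a 750 nm blaze should deliver less at 970 nm than a 1000 nm blaze. The upland unit therefore probably has less true signal relative to its contamination.

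Would that contamination cancel anyway? It would if panel and wheat had the same spectral shape, but the panel is bright in the visible, where green wheat is dark. Stray light could inflate the panel's 970 nm reading disproportionately, depressing calculated reflectance and making the upland crop look wetter. A 2% relative error between bands shifts the index by about 0.01, which could rival the farm difference or hide it. I don't know the actual bias, so this is a risk, but neither ten scans nor four blocks could expose it. Checking both units against a flat gray panel could also miss it.

I am confident the design cannot distinguish farm from instrument, so I won't schedule it as written. I will take the valley unit, whose optics better suit 970 nm, to both farms on clear noons at matching growth stages, and keep the rest of the protocol.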